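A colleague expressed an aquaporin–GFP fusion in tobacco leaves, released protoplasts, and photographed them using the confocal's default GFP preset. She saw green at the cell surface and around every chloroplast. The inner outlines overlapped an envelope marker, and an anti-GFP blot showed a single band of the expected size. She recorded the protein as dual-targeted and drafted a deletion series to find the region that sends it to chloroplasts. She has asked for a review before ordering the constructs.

Hold the order until lifetime or spectral measurements show that the outlines are GFP. At default settings, chloroplast autofluorescence can form a green rim despite chlorophyll's red emission peak. Neither the marker nor the blot identifies what emits that light, and sharper images would not help. She could make every deletion in search of a targeting region that does not exist.

1. Image protoplasts lacking GFP with identical laser power, gain and display settings. Any outlines there are background.

2. Measure green-channel lifetimes at the rim, the labeled plasma membrane and the chloroplast interior. This step matters most. GFP usually gives 2–3 ns and chloroplast background is generally shorter-lived, but her own cells should supply the references. Without lifetime hardware, she should collect spectra and unmix them against GFP and unlabeled chloroplasts.

3. Scan excitation and emission, then reimage where GFP is strongest relative to background. Excitation at 482 nm with detection at 525–542 nm is a reasonable first try.

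4. Confirm that the plasma membrane stays bright. Treat a rim that vanishes while this reference persists, or that lacks GFP's lifetime, as autofluorescence.

5. If the rim passes, use markers or immunogold to separate the envelope from neighboring membranes and cytosol. Envelope proteomics adds little, since plasma and vacuolar membranes can contaminate the fractions.

The deletions become worthwhile once envelope GFP is confirmed. Meanwhile, her record should say that the fusion is at the plasma membrane and that the chloroplast signal may be autofluorescence. She should infer no transport across the envelope, which would need functional evidence even after localization.

Evidence for this artifact is qualitative and covers few proteins, so she must measure its brightness on her own microscope. Some proteins do occupy the envelope, and a negative image cannot exclude a small amount.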